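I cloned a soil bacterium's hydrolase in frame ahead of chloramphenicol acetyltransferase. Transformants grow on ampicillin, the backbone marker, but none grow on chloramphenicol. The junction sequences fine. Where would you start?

I'd start by checking the hydrolase for a signal peptide or membrane anchor with SignalP and a topology predictor. Many soil hydrolases are secreted, and CAT needs cytoplasmic acetyl-CoA, so an exported fusion gives no resistance. If there is one, reclone just the mature domain.

Otherwise, I'd consider these in order:

- The fusion may be insoluble, which is common enough that CAT fusions are used as solubility reporters. Try 20 to 25°C, gentler induction and a flexible linker of 10 to 15 residues, since CAT must trimerize.
- Expression may be too low for your selection. Grow on ampicillin, induce for an hour or two if the promoter requires it, and plate with inducer. Check the ribosome binding site, and recode the start of the gene if it is GC-rich.
- There may be a stop or frameshift outside your junction read. Sequence the whole plasmid, and confirm that the native stop codon was removed.
- If the enzyme is an esterase, it may be undoing CAT's work, since some deacetylate chloramphenicol acetate. An active-site mutant would restore resistance.

The quickest way to separate these is to spot induced cultures on 0, 5, 10, 20 and 34 µg/mL chloramphenicol, alongside the empty host and the same vector expressing CAT alone or a soluble fusion. If the positive control fails, fix the vector, induction or plates first. Growth of your clone only at low doses, above what the host tolerates, means there is some active fusion to improve.

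In parallel, blot soluble and pellet fractions for CAT or a tag. Full-length protein in the pellet suggests aggregation or membrane association, while no band suggests poor expression, a stop or degradation. Plenty of soluble full-length protein points to blocked trimerization or esterase activity.

If you only need active hydrolase, drop the fusion and use a His-tagged or MBP version. If you need a selection and the enzyme is naturally secreted, use a beta-lactamase fusion on a kanamycin backbone.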